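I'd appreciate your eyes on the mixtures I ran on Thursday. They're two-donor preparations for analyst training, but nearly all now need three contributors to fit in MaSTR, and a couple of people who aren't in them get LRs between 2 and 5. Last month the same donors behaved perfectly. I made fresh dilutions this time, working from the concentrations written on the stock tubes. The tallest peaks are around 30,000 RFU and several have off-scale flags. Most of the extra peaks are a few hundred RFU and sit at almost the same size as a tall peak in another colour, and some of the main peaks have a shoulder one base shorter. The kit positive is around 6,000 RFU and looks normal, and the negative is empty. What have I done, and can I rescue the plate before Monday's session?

You've almost certainly added too much DNA. Off-scale peaks cause pull-up, and the shoulders are incomplete adenylation. MaSTR explains these artefacts with a third contributor, giving those weak false inclusions.

Dilute the product about 1:5 and 1:10 and rerun a few wells in fresh formamide and size standard, aiming for heights like your positive's. If the extra peaks vanish and two contributors fit, do the rest. If non-donors still score above 1, check that you've reset the contributor number to two and are reading the Overall LR, since a surplus contributor can inflate MaSTR's Simple LR much more.

Dilution won't cure the shoulders or distorted ratios, though. Another 15 to 30 minutes at 60°C may reduce the shoulders, but for training I'd reamplify, which takes about half a day. Requantify the stocks, since the labels may be wrong, check your dilution arithmetic, and use your validated input, typically 0.5 to 1 ng. Last month's files can cover Monday if time runs out.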